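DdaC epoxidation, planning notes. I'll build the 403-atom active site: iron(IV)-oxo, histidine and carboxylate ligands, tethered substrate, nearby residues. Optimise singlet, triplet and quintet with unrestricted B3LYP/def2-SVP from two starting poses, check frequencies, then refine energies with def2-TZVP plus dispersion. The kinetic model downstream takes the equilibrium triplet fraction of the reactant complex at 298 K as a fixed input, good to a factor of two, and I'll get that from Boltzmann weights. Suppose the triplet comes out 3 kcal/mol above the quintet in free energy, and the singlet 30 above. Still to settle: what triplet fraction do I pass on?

Let's start with the arithmetic. At 298 K, RT is 0.59 kcal/mol, so a 3 kcal/mol gap gives a triplet fraction of about 0.6%. If our free energies omit spin degeneracy, we multiply by 3/5 and get about 0.4%. The singlet is negligible under any plausible error.

Now we work backwards from the tolerance. A factor of two corresponds to RT ln 2, or just 0.4 kcal/mol in the gap. What does our calculated gap respond to? It reflects the ligand field, but also how the functional treats exchange. More exact exchange favours the quintet, and reasonable functionals commonly disagree by several kcal/mol for iron(IV)-oxo spin states. The larger basis, dispersion and second pose do not remove that bias. Soft vibrations in a 403-atom model add further uncertainty, which could alone use up our allowance.

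Suppose the triplet were essentially absent, with a true gap of 6 kcal/mol. B3LYP could still return 3, with converged structures and clean frequencies. It could also return 3 if the states were nearly degenerate. Taking a rough error of ±3 kcal/mol, our fraction runs from about 0.004% to about 50%. A quintet ground state is likely for this type of non-heme site, which argues against the top end, but that doesn't locate the triplet to within 0.4 kcal/mol.

So we have no triplet fraction good to a factor of two to pass on. We can quote 0.6% as a nominal value, but the kinetic model should take the gap as an uncertain parameter and scan at least 0 to 6 kcal/mol. If its predictions barely move, we drop the precision requirement. If they do move, we need to constrain the triplet contribution experimentally or report a range. Higher-level calculations could narrow that range, but are unlikely to reach the required accuracy.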